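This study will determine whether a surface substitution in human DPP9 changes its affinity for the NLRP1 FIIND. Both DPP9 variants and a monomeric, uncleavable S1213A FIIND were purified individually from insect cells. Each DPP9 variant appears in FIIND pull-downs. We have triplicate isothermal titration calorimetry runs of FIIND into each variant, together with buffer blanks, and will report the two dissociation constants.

The standard analysis treats the signal as a single FIIND–DPP9 interaction, and its weakness is that binding alone says nothing about ternary assembly. That matters when autocleaved human FIIND is expected to furnish the additional UPA. Its halves stay together, so the proteins copurify as a weak binary complex that falls back to DPP9 dimer during SEC–MALS. Such work calls for separately expressed UPA, for example as a SUMO fusion.

Here the FIIND is uncleavable, and binary affinity is the quantity sought. Nothing depends on UPA release, and no column separates the partners. We will therefore use the standard analysis.

1. We will integrate the injections and subtract the heats of dilution.
2. We will fit independent, identical sites for Kd, enthalpy, and stoichiometry, counting DPP9 as protomers.
3. We will confirm that final occupancy, F/(Kd + F) for free FIIND concentration F, approaches saturation.
4. We will compare log Kd between variants and report the fold change with its confidence interval.

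We anticipate about 2–4 µM for unmodified DPP9. Findings on this system vary among groups, so the analyst should check that expectation against the fits and inspect their residuals.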